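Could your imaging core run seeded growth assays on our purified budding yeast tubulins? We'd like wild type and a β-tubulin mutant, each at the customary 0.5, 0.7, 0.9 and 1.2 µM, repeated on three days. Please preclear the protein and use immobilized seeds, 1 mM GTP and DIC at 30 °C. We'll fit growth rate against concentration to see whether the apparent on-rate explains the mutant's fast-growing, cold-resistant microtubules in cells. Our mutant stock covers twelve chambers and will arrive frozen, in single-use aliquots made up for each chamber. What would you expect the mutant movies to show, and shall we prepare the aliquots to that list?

Four concentrations on three days use all twelve mutant chambers, and aliquots made up for each leave little room to recover if the range is wrong. That range is customary for wild type, so does it transfer to this mutant?

Fast growth in cells might reflect a higher on-rate, but it could also come from slower subunit loss or altered regulation. Cold resistance suggests a more stable lattice. If that stability is intrinsic, the mutant may have a much lower critical concentration and nucleate spontaneously where wild type grows only from seeds.

I would therefore expect persistent growth with few catastrophes, with a real risk of unseeded microtubules crowding the field, especially at 1.2 µM. These would obscure ends and consume free tubulin. Growth plotted against nominal concentration could then flatten, giving a misleadingly low apparent on-rate.

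Would preclearing prevent this? It removes aggregates left by thawing, but cannot stop fresh nucleation at 30 °C with GTP. Immobilized seeds do not prevent assembly in solution either. The nucleotide supply and DIC are otherwise suitable, and three days capture variability, but replication cannot rescue an unusable range.

Should we simply lower every concentration? The cellular phenotype does not tell us how far, and if the purified mutant resembles wild type, we could lose chambers to no growth. One chamber seems a fair price for finding out.

Please do not make up the mutant to that list yet. Freeze twelve concentrated single-use aliquots for dilution on the day, and we will run the first at 1.2 µM. If growth is steady and confined to seeds, that movie counts towards your original series and we continue. If free microtubules appear, we will step down, starting near 0.3 µM, and spread the remaining chambers over three days within the range that gives clean seeded growth. Wild type can stay as listed, since comparing linear slopes does not require identical concentrations.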